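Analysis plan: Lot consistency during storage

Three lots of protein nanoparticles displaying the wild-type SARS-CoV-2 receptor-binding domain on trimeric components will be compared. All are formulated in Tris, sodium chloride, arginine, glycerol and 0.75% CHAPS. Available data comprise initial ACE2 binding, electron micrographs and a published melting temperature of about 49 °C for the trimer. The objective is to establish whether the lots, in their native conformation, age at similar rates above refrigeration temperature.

Temperature selection. The customary 37 °C condition will not be used. The published value applies to detergent-free buffer, whereas the midpoint expected in this formulation is itself about 37 °C. Such a hold would compare lots with around half their domains already unfolded.

Verification. Attribution of this gap to CHAPS is provisional, and detergent effects are inconsistent across proteins, even in direction. Each lot will therefore undergo a 20–95 °C tryptophan fluorescence ramp in final buffer, with a CHAPS-free control. Tm is defined as the maximum slope of the first transition in barycentric mean wavelength.

Decision rule. The common hold will lie 10–12 °C below the lowest formulated Tm and below every lot's onset. If curves are unavailable, 25 °C will apply. Any change of construct or detergent requires new curves.

Endpoint. Binding on days 0, 1, 3 and 7 will be normalised to each lot's −70 °C reference, and slopes compared. Early loss will prompt a temperature review. Neither aggregate-free micrographs nor binding retained after cooling will count as proof of continuous folding.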